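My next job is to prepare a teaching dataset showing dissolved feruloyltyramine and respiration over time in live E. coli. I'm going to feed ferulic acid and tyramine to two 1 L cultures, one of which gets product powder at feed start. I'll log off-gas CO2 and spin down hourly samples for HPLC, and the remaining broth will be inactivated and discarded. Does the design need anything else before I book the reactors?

Seeds at about 5% of the final product remove the temporary spike in dissolved feruloyltyramine, while respiration still dips when feeding starts. Those are just the curves I want students to see. The cost of seeding comes at harvest, when the broth tends to clog a coarse filter. My samples are centrifuged and the rest goes to waste, so I have no cake to collect, and whatever causes that clogging has no bearing on this job. I'll book both reactors, add the powder to one, and plot dissolved product and CO2 as planned.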